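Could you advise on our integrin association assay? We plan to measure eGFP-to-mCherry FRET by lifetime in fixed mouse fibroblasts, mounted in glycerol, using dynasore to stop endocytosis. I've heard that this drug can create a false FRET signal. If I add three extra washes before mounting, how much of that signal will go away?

Replace dynasore with dynamin knockdown, which leaves no drug to add light. I can't promise any particular benefit from washing. In rat MTLn3E cells with eGFP and TagRFP, the green and red glow is there after fixation, rinsing and Mowiol mounting, and the apparent lifetime is about a third of normal. Your preparation would need its own check.

To try washing, run drug and vehicle through cell-free, untransfected and donor-only wells, comparing both channels' brightness and lifetime before fixation and once mounted. Washing counts as a cure only when it restores the vehicle donor-only lifetime, so plan on the knockdown.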